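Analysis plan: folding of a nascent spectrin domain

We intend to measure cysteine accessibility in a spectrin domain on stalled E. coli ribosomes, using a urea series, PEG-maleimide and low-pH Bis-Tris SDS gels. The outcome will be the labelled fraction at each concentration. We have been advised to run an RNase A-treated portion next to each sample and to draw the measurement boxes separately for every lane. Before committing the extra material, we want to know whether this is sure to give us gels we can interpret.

Without these steps, we could misread the gels. In SecM-stalled E. coli complexes carrying FLN5, run on 12% gels at pH 5.7, peptidyl-tRNA migrates faster after incubation at intermediate urea concentrations. The resulting dip can pass for protein cleavage or unfolding, and boxes at a fixed height can miss signal.

For that system the answer is yes. RNase A digestion makes migration uniform, and practical experience is that the shift does not interfere with labelled fractions measured lane by lane. We cannot assume that spectrin complexes dip, but the same comparison will show whether they do. It will not reveal what has happened to the tRNA or show that the tRNA or ribosome is intact.

We will proceed as follows.

1. We will finish the urea incubation and quench the labelling before adding RNase A, because releasing the chain can change its folding.
2. We will digest one portion of every sample and run it beside the undigested portion, which retains the distinction between tRNA-bound and released chains.
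3. We will confirm that undigested bands run above digested bands. If they do not, we will determine whether digestion failed or the tRNA had already been lost.
4. If the digested bands are uneven, we will look for incomplete digestion, proteolysis or gel distortion. Any band below the full-length, unlabelled free chain after complete digestion will be treated as suspected proteolysis or truncation.
5. If only the undigested bands dip, we will attribute that to the tRNA and place boxes lane by lane. If both sets are level, ordinary quantification will suffice.
6. We will judge folding from background-corrected labelled / (labelled + unlabelled) peptidyl-tRNA signal, regardless of band height.
7. Since ribosomes dissociate at high urea, we will fit only points below about 3 M unless a separate test verifies integrity above that.

We will therefore commit the material and run paired portions across the whole series.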